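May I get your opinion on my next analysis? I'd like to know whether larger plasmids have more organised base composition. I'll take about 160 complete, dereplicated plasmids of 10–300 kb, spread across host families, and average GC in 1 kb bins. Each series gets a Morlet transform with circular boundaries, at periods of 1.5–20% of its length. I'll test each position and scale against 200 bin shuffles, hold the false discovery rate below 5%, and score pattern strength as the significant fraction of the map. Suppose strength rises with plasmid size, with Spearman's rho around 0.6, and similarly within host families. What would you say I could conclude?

Let's follow a 10 kb plasmid through this. It becomes ten numbers, and we search for periods of 0.15–2 kb. But 1 kb bins cannot resolve periods below 2 kb, so virtually all the structure we want is erased before testing. A 300 kb plasmid becomes 300 numbers, searched at 4.5–60 kb, all resolvable. The full band only becomes available at about 133 kb.

We also have unequal power. An equally strong pattern with a period of a tenth of the molecule gets three bins per cycle at 30 kb and thirty at 300 kb, so it beats the shuffles much more easily in the larger plasmid. With 200 shuffles, roughly a tenth of the map must pass together under Benjamini-Hochberg, pushing weak maps to zero. These effects could plausibly produce the whole correlation, and they operate within every host family.

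We could conclude only that this method detects more pattern in larger plasmids, which we would expect even with equal organisation. To test the biology, we should give every plasmid the same number of bins, say 200, count equally many sampled bases per bin, and compare effect sizes against surrogates preserving gene-scale correlation. Planting identical patterns across lengths would reveal any remaining size bias.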